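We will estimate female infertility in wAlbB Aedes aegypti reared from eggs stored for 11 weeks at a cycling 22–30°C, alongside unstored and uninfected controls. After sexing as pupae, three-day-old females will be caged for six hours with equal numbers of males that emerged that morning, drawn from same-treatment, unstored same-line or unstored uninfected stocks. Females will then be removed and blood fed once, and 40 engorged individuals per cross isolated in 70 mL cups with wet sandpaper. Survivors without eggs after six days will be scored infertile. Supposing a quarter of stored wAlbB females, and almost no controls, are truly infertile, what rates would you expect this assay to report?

Scoring eggless females as infertile assumes that they were inseminated. A virgin Aedes aegypti female will blood feed and mature eggs, but without the stimulus of male seminal products she usually retains them. Mating failure therefore resembles infertility, and its frequency matters. If 5% of fertile females failed to lay for this reason, controls would read about 5% and stored wAlbB females about 29%, leaving the effect clear.

Here, mating failure should be far more common because of the age of the males. After emergence, their terminalia must rotate through 180 degrees before they can copulate. This takes roughly a day, and reliable insemination takes nearer two days. Males that emerged that morning will be only about 6–12 hours old when the females are removed. The females are old enough to mate, but pupal sexing has kept them virgin, and removal prevents any later mating. All three male sources share the problem, so comparing them will not isolate it.

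Some virgins do lay a few unfertilised eggs, but most would have to do so to rescue the estimate. If, for illustration, 20% laid within six days, controls would score 80% infertile and stored wAlbB females would score 25% + (75% × 0.8), or 85%. The true 25-point difference would shrink to five points, equivalent to two females in a group of 40.

The assay should therefore report very high infertility in every cross, roughly 80–100%, including unstored and uninfected controls, with the storage effect largely hidden. To recover approximately 25% against nearly zero, males should be aged three to five days and preferably left with the females for two or three days. Non-layers should then be dissected to check the spermathecae for sperm and the ovaries for mature eggs, separating unmated or egg-retaining females from those unable to produce eggs.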